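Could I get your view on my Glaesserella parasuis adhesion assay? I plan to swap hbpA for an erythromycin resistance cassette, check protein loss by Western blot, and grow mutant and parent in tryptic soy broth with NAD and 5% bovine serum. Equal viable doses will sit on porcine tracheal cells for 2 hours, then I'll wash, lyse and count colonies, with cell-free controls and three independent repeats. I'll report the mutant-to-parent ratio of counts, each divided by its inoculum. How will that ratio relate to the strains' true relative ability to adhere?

A wash-and-plate assay counts the live bacteria that stay with the monolayer. Dividing by each inoculum corrects for dosing differences, and your cell-free wells show how much is sticking to plastic. Lysis also releases internalised bacteria, but those had to attach first and should be a small share at 2 hours.

The thing I'd wonder about is whether losing HbpA, which is linked to nutrient uptake, slows growth enough to look like poor adhesion. But both strains grow in rich, supplemented broth, you match them by viable count, and 2 hours allows roughly one or two doublings at most. Even a 10% slower growth rate would lower the ratio by only about 7–13%, which is within ordinary plating scatter. Faking a twofold defect would take a severe growth problem, which you'd notice when preparing the cultures.

So I'd expect your ratio to be a fair estimate of relative adhesion. Report it with the spread across your three repeats, reading 1 as equal adhesion and 0.5 as the mutant adhering about half as well.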